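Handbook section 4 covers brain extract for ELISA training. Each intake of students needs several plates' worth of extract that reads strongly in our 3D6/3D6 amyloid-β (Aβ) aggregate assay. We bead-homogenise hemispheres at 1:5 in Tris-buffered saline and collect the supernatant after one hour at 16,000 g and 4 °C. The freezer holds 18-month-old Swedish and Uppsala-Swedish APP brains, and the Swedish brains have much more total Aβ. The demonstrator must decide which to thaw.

1. Start with Uppsala-Swedish brain, because its plaques are diffuse. Homogenisation probably disperses them into pieces that remain suspended at 16,000 g, whereas dense Swedish cores mostly pellet. Choosing by total Aβ can give you the weaker extract.
2. Confirm the choice on a little of each tissue, since the evidence is narrow and the mechanism unproven. Compare supernatant volume multiplied by the dilution factor that gives the class's target signal.
3. Spin part of each supernatant at 100,000 g and assay dilutions of both fractions. Calculate 1 − C100/C16 from the concentrations after the two spins to learn what share sediments.
4. If that share is high, homogenise consistently, mix while aliquoting and do not clarify again, or you will lose signal. Check the first tube against the last, and test a thawed one.
5. Favour Swedish brain if the class moves to 100,000 g extracts, because the ranking can reverse. Explain to students that a strong 16,000 g reading need not mean many small oligomers.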